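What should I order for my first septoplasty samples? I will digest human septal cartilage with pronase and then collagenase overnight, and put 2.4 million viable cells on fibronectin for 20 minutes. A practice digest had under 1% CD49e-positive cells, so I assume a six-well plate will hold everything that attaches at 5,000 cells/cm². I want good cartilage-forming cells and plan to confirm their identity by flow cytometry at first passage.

Order five T75 flasks per donor for the attached cells, plus flasks for controls. Roughly half of a fresh septal digest can attach, far above the tenth expected from articular cartilage. CD49e staining does not predict this. Other integrins may do the binding, or digestion may reduce detection, and attachment is not exclusive to progenitors anyway.

1. Multiply viable input by 0.55, allowing 0.35–0.70 for donor variation. You should anticipate 1.32 million cells, within a range of 0.84–1.68 million.
2. Divide by seeding density and buy for the top of the range. Your central estimate is 264 cm², and the upper one is 336 cm².
3. Set aside an unsorted aliquot before plating. After the 20 minutes, pool the supernatant with the washes and keep those cells as well.
4. Count that pool and subtract it from the input to estimate yield. Anything lost in handling inflates the result, so also count attached cells by microscope.
5. Run flow cytometry on fresh cells and again after culture. CD44 and CD90 tend to appear on most cells by first passage whether or not you select, so your proposed check cannot show enrichment.
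6. At matching passage, differentiate all three populations towards bone, fat and cartilage. Attached and unsorted cells can form all three lineages, but findings for unattached cells are contradictory.
7. Base your choice on three-dimensional culture, such as 21 days in alginate followed by glycosaminoglycan measurement and matrix staining. Attached cells have shown no edge over unsorted cells in matrix or overall growth, and higher aggrecan RNA in monolayer need not mean more matrix. Measure type I and II collagen in every population, because those results conflict too.

For simply making cartilage, unsorted digest is a sensible starting point. For progenitors, add low-density cloning and test long-term proliferation.

This guidance rests on limited evidence that could miss a modest benefit, and other laboratories report mixed outcomes. Repeat the comparisons across several donors, and recalibrate the yield for your own digestion, coating and washing.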